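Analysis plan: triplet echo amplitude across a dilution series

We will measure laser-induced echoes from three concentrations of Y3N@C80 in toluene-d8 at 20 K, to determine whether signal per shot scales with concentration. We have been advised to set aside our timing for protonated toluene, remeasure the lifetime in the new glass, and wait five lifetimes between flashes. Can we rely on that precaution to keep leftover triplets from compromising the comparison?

Yes. After five lifetimes, an exponentially decaying population has fallen to exp(−5), or about 0.7%, so carry-over stays below 1%. Because the lifetime will come from the sample being studied, this holds whatever determines its value.

Borrowing the protonated value would not give the same assurance. The Y3N@C80 triplet appears to be about a third longer-lived in deuterated toluene, even though the molecule lacks hydrogen. Five old lifetimes would then amount to fewer than four new ones, leaving over 2%, and three old lifetimes would leave about 10%.

We will determine the lifetime for each of the three tubes at 20 K, and keep each frozen until its amplitude has been recorded. Echo intensity will be collected at a series of delays after the flash, extending to about five times the anticipated lifetime. Under these conditions spin–lattice relaxation finishes well before the triplets decay, so we will fit the two components separately and assign the slower one to τ.

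Each curve will then be reacquired at half the repetition rate. If either τ or the signal per shot changes beyond its measurement noise, we will halve the rate again. Once both are unchanged, we will accept that τ. Signals will be divided by the number of shots so that runs of different lengths can be compared.

Each lifetime will be reported with its temperature, matrix and isotopic composition. We will not ascribe any departure from the protonated value to deuteration, since that would require at least two identically degassed and frozen samples per solvent and a gap well outside their scatter.

For the concentration comparison, we will take the longest accepted τ and acquire all three samples at one common rate, no higher than 1/(5τ). The resulting amplitudes will be plotted against concentration with no carry-over correction.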